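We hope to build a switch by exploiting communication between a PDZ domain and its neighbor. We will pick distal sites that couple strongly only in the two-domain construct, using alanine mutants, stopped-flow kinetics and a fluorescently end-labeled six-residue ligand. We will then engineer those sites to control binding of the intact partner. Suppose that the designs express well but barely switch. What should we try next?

Between choosing the sites and using them, you exchange a small model of the partner for the real thing. Energetic links are measured for a particular combination of molecules, and need not survive a change in any one of them.

Your selection treats each large difference as the neighbor's doing, when it may also depend on the labeled hexamer. If so, moving down the same ranking could waste another round of designs. Switches fail for many reasons, so this is only a suspicion. Still, extending a minimal peptide can erase strong distal couplings and make isolated and multidomain maps converge, for reasons not yet known. Affinity can stay nearly constant meanwhile, so comparing wild-type Kd values won't settle it.

I would next repeat the selection cycles with roughly fifteen residues of native sequence, and ideally do so before building anything. Use both constructs, identical mutations and a few uncoupled sites as controls. Favor sites where the difference between constructs remains above about 0.2–0.3 kcal/mol, and above your propagated error, with both ligands. If a difference disappears, remember that you have also moved the dye. Measure unlabeled peptides of both lengths by competition, which should show whether length or label matters, before committing another design to that site.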